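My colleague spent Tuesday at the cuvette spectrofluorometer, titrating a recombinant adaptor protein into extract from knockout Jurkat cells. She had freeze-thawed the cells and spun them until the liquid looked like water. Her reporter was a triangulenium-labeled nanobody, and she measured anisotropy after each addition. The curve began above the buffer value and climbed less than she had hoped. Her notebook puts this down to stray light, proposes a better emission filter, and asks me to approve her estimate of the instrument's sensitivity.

I would hold off on both the filter and the estimate, because nothing in this preparation removed dissolved DNA and RNA. They survive spinning and can hinder the nanobody's rotation in a cuvette just as in a microplate. A long-lived dye reports that hindrance as apparent binding, which would explain both the high start and the short climb. No filter can correct it.

She should make fresh extract in PBS with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors without EDTA, since the next step requires magnesium. Half should receive Benzonase and half no enzyme, with both held at 37 °C for 90 minutes and then spun cold. She should read an irrelevant, identically labeled nanobody in each half and in buffer, increasing the enzyme until the reading stops falling.

Any drop should be called nuclease-sensitive background, since viscosity is only the suspected explanation. If an excess persists, probe-free extract will test her stray-light idea, and nonspecific binding comes next. She can then repeat the titration in digested extract and estimate sensitivity from that.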